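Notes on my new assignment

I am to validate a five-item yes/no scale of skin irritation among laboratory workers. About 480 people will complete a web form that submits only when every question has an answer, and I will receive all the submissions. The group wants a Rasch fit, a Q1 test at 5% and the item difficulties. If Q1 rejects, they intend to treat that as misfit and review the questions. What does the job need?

My first thought is whether anything between the form and the test could manufacture a rejection. On scales this short, that happens when blanks are filled with rounded Rasch predictions. Q1 then rejects a true model about a fifth of the time with 10% missing, and most of the time with 20–30%.

But this form cannot be submitted with a blank. Every cell will hold an answer that a worker gave, and nothing will be imputed. Q1 keeps its ordinary error rate, so the group's reading is right. A complete-case check would just repeat the same analysis on the same people, and there are no cells for random draws to fill.

So I will do the standard job.

1. I will check that the export contains five answers per worker, all coded so that 1 means irritation.
2. I will fit the model by marginal maximum likelihood. The chance of a yes is 1/(1 + exp(δ − θ)), where δ is the item's difficulty and θ is the worker's irritation level.
3. I will run Q1, which compares observed and expected item responses across groups defined by total score.
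4. If p is below 0.05, I will report evidence of misfit. I will then see which items depart most from expectation and go through their wording with the group. The test alone won't tell me whether the cause is an ambiguous question, overlapping questions or a second trait.
5. If it doesn't reject, I will say that no misfit was detected, without claiming that the model is proven.
6. I will report the difficulties with standard errors, the latent variance, reliability and scalability H alongside the test result.

The plan stands as the group proposed it. A rejection will count as ordinary evidence against the model, and we will review the questions on that basis.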